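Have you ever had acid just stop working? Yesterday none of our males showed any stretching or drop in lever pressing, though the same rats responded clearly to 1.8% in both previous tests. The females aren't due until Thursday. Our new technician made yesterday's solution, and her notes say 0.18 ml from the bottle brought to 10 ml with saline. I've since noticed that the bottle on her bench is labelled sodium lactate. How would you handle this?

The bottle is almost certainly your answer. Sodium lactate is near neutral, and it's the acidity that causes stretching and depresses pressing. Her dilution was right for 1.8% by volume.

Ask her which bottle she used, and test any leftover solution with pH paper. Lactic acid at 1.8% should read about 2 to 2.5, and sodium lactate around 6 to 7. If it is acidic after all, check the syringes and injection technique.

Make a fresh batch together from lactic acid stock, check its pH and run the females on Thursday as planned. Log yesterday as a preparation error, exclude it and repeat the males after your usual washout, if your protocol allows.

It's an easy mix-up, so store the bottles apart and add a pH check to the prep sheet.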